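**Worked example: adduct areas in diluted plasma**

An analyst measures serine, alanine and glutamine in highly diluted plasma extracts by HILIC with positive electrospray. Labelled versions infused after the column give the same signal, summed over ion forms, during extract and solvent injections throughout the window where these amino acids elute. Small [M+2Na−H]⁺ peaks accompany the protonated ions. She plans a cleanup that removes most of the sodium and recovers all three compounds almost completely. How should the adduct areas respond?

They should fall, as one would ordinarily expect. The reasoning uses a rough relationship:

Adduct area ∝ recovery × ionization efficiency × adduct fraction.

Removing sodium can sometimes enlarge an adduct peak. This may happen in concentrated plasma extracts, where a broad sodium band strongly suppresses polar amino acids eluting behind its apex. Cleanup then probably restores more signal through ionization efficiency than it takes away through adduct fraction.

That outcome requires suppression to be present beforehand. Here the infused standards respond equally in extract and solvent, so there is no lost efficiency to regain at these retention times. Recovery is also nearly complete. The only term left to change appreciably is the adduct fraction, which declines as sodium becomes scarcer.

The analyst should go ahead with the cleanup and compare absolute [M+2Na−H]⁺ areas in treated and untreated portions at the same dilution. She should expect smaller peaks for all three compounds. The decline need not match the percentage of sodium removed, so its size should come from that comparison.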